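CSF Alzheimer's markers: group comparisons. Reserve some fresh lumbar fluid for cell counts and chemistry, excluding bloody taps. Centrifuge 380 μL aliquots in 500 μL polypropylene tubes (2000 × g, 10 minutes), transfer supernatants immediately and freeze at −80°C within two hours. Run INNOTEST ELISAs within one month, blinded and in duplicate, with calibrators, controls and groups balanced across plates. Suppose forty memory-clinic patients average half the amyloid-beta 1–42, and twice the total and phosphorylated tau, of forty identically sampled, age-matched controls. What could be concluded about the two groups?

Twofold differences are well beyond the usual imprecision of these ELISAs, which is roughly 10%. With forty people per group, they should also stand clear of ordinary variation between individuals, provided a few extreme values are not driving the means. Blinding and balanced plates guard against assay bias, while polypropylene tubes and prompt freezing limit handling losses.

Could the spin have changed the concentrations? Ten minutes at 2000 × g readily clears cells and coarse debris from such a small volume, and bloody taps have already been excluded. Soluble amyloid-beta 1–42, at about 4.5 kDa, and tau, at tens of kDa, are far too small to sediment appreciably under these conditions. To create the result, the same spin would have to remove amyloid selectively from patients' samples while shifting tau in the opposite direction. Centrifugation is not a credible explanation.

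The pattern has a well-established biological meaning. Amyloid-beta 1–42 falls in CSF as it is retained in brain plaques. Raised phosphorylated tau reflects the altered tau phosphorylation and release associated with Alzheimer's disease, while raised total tau is a less specific sign of neuronal injury. Age matching makes ageing alone an unlikely cause. Because these are averages, some patients may have other disorders and some controls may have preclinical pathology, so classifying any individual requires validated cutoffs and clinical assessment.

The memory-clinic group shows the characteristic Alzheimer's CSF profile, consistent with substantially more amyloid deposition, tau abnormality and neuronal injury than in the controls.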